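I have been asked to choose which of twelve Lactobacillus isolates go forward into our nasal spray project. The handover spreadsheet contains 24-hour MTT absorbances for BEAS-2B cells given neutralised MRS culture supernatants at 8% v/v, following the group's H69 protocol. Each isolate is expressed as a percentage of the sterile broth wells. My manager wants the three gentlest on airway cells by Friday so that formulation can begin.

That 8% dose came from H69, which can tolerate roughly tenfold more MRS than BEAS-2B. Around 3% broth can already halve the bronchial signal, so I may be ranking noise divided by badly injured controls. Matching the broth doesn't fix that.

Since that figure is thinly supported, I'll check our broth wells against untreated cells. Then I'll repeat broth and supernatants in halving dilutions from 4% to 0.0625%. I'll shortlist on supernatant viability divided by broth viability, only where broth preserves about 90%. Any comparison with H69 needs a shared, tolerated dose too.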